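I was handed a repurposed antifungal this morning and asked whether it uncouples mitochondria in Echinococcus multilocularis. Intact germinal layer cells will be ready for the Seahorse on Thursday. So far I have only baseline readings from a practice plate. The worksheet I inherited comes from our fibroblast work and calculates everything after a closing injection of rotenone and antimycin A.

I can't assume that closing reading is non-mitochondrial. These cells may ignore both inhibitors yet still respond to uncouplers, so subtracting it could erase real respiration. Only one laboratory has reported this, so I'll test the pair against vehicle, using fibroblasts to verify the stocks. If the parasite trace stays flat, I'll drop the injection and the subtraction. After oligomycin, I'll inject the antifungal and calculate (after − before) / before for each well, alongside DMSO and FCCP. I'll call it uncoupling only if TMRE staining also shows lost membrane potential.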